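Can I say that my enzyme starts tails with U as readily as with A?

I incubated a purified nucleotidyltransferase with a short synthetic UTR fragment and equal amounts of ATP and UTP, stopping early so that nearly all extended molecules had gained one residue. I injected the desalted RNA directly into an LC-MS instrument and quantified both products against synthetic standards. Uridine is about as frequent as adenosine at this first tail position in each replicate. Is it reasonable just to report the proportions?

All the reads in a sequencing library share the biases of the steps that produced it. That is why a result like yours needs an independently prepared library when it comes from adapter ligation followed by gene-specific PCR. Such amplicons can show far more uridine at the first tail position than other methods do.

You, however, put the reaction products straight into the LC-MS. Nothing was ligated, reverse transcribed or amplified, so that concern does not apply, and your standards account for the two products giving different signals. Go ahead and report the proportions.

Convert each peak area to an amount using its own calibration curve. Divide the amount of U-extended RNA by the sum of the U-extended and A-extended amounts. Do this for each reaction, then give the mean and spread, together with the nucleotide concentrations, reaction time and fraction of substrate extended.

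A value near one half supports saying that, on this substrate and under these conditions, the enzyme adds U and A about equally often as the first residue.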